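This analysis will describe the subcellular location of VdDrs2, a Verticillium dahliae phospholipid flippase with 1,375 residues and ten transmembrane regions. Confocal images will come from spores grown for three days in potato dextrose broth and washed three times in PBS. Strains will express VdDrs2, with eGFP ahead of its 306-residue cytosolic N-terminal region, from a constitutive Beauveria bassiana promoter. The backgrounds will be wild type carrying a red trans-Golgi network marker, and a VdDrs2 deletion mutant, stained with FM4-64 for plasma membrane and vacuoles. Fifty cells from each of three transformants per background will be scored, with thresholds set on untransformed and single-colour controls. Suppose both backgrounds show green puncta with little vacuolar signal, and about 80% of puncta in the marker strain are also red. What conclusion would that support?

The main question is whether the fusion travels as the native protein does. eGFP adds about 27 kDa to a protein of roughly 150 kDa, and is separated from the first membrane span by 306 cytosolic residues, so interference with membrane insertion is unlikely. A serious folding defect would typically give ER retention, seen as nuclear rings and cortical strands, or disposal in the vacuole, where the fairly resistant GFP tends to accumulate. Marker-positive puncta with little vacuolar signal fit neither outcome. A subtler loss of flippase activity remains possible, but it would have to redirect the protein to change the localisation result. Rescue of the deletion phenotype would address activity separately.

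Constitutive expression could also saturate a partner or sorting step. Drs2 proteins need a Cdc50 subunit to leave the ER, so a large excess should collect there, while overloaded retrieval should send protein to the surface or vacuole. The punctate pattern argues against substantial overflow. Its appearance both with and without endogenous VdDrs2 also suggests that competition for partners is not determining the location.

Finally, small spores allow some chance overlap. As a rough estimate, five to ten red puncta, each 0.4 µm across, cover 0.6 to 1.3 µm² of a 10 µm² section. Random coincidence would then be around 10%, or perhaps 30% with generous scoring, well below 80%. The single-colour controls address bleed-through, and cisternae mature over tens of seconds to minutes, so some unmatched puncta are expected even for a true resident.

The result would support the conclusion that eGFP–VdDrs2 localises predominantly to the trans-Golgi network in spores under these conditions, consistent with the known behaviour of yeast Drs2. The remaining fifth of puncta may be endosomes, carriers or cisternae at another stage, and transient passage through the plasma membrane is not excluded.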